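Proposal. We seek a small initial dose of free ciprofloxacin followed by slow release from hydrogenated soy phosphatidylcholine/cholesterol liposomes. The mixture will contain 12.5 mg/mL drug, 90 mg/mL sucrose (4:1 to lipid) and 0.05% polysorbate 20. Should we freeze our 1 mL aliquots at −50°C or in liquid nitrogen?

Review. Freezing vesicles with a membrane additive invites caution, since a protectant doesn't cover every additive, and frozen cargo may come out more slowly. Polysorbate 80, for unknown reasons, agglomerates these liposomes despite sucrose. That failure needs an incompatible surfactant, however, and yours, like Brij 30, is compatible under the conditions that you specify.

Polysorbate 20 will mainly provide a burst, here about 10%, and the remainder will release at roughly half the unfrozen rate. That is the profile you want, so keep the recipe. Either freezing method works, but I favour the customary liquid nitrogen, since leakage at −50°C is greater and more variable at this surfactant concentration. Equilibrate for thirty minutes before freezing, thaw at room temperature, vortex, and test promptly.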